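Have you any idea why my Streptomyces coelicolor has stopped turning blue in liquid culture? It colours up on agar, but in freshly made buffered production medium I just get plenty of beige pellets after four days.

My best bet is too much phosphate in the fresh medium, which supports growth but represses actinorhodin. I'd check in this order:

1. Mix a culture sample with an equal volume of 2 M KOH and spin it. A blue supernatant means pigment is present but retained or masked by low pH, so check that your medium holds about 7.2.
2. If it stays beige, check the recipe, replace any phosphate buffer with 25 to 50 mM TES or MOPS, and try 0.5 to 2 mM phosphate. Use glutamate instead of ammonium, which also represses production.
3. If the pellets are large, disperse growth with springs or baffles, starting from fresh, pregerminated spores.

Keep the current flasks until day seven, as they may just be late, and use liquid R5 as a positive control.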